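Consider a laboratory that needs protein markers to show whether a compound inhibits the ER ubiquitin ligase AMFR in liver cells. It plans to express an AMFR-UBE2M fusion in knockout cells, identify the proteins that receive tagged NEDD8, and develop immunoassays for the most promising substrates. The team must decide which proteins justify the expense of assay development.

First compare several RING-free fusions for actual transfer, because every marker decision depends on an active enzyme. Build CUE alone, CUE through G2BR, and the complete RING deletion. Retain those that raise total NEDD8 conjugation and modify the known substrate FAF2, relative to unfused AMFR. The membrane-spanning version, although closest to the native protein, can be expressed yet barely label, leaving a shortlist dominated by background. The small cytosolic versions can reach even membrane-anchored FAF2. Draw markers from active fusions, and verify them with intact AMFR before commissioning assays.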